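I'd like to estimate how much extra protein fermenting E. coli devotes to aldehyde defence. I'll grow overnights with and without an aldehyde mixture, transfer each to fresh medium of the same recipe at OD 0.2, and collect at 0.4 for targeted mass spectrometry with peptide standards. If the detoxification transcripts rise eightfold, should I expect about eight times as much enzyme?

You'll be sampling cells that have barely left their previous environment, and physiology often lags behind a move. Yeast shows this: its ADH2 promoter is strong in ethanol-grown cells but weak in cells reaching ethanol by exhausting glucose, possibly because they can then make little protein.

In your case, the transcripts will be current, but half the biomass will date from the overnight. As it happens, untreated overnights build up acetaldehyde and can induce these very enzymes, while treated ones may remove the aldehydes and ease off. If the control and treated inocula held nine and two times the normal growing level, your ratio would be (2 + 8)/(9 + 1), or one. Defence would appear to cost nothing.

So you may see little difference, because the control arrived already supplied. That explanation rests on indirect evidence, but it remains open with matched recipes and with no classic stationary-phase genes among your mismatches. Run your assay on each inoculum, and look for abundant enzyme alongside scarce mRNA in the harvested control. Base your estimate on cultures kept exponential for roughly eight doublings.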